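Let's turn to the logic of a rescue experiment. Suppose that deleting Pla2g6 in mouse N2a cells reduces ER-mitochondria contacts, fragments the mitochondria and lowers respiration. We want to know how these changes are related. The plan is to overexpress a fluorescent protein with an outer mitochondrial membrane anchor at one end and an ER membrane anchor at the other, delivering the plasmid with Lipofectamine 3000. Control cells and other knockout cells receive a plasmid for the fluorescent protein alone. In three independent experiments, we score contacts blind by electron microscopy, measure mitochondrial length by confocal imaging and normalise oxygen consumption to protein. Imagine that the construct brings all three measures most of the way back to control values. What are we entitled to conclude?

We begin with what the construct can do. It holds the two membranes together, but it has no phospholipase activity, and the cells still lack PLA2G6. If fragmentation and poor respiration arose independently of contact loss, we would expect the linker to restore contacts while leaving those defects in place. Instead, all three recover.

Could transfection or expression of a fluorescent protein explain the improvement? The comparison knockout cells receive the same reagent and the fluorescent protein alone, so those effects are shared. We might also worry that only some cells take up the plasmid. However, untransfected cells would pull a whole-well respiration measurement towards the knockout value, making us underestimate the rescue. Blind scoring protects the contact counts, and normalising to protein accounts for differences in the amount of cell material.

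Because the linker bypasses the missing protein, we do not learn whether PLA2G6 normally forms part of a tether or maintains contacts through its effects on lipids. Nor do we learn whether mitochondrial shape and respiration depend on each other. Neither point is needed to place contacts upstream of both.

We are entitled to conclude that reduced ER-mitochondria contact contributes substantially to the fragmentation and lower respiration in these knockout cells, and that restoring contact is sufficient to reverse most of both defects without PLA2G6.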